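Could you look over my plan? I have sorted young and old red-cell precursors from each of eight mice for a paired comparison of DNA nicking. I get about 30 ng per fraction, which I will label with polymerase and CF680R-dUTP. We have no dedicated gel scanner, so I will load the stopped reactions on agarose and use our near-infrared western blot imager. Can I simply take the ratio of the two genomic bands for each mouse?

Those ratios would understate any real difference, and the bands would overstate labeling. Fluorescent impurities in CF680R-dUTP run alongside genomic DNA, far behind free nucleotide, whichever imager you use. Pairing does not cancel an added background.

Put each stopped reaction through a P30 gel-filtration spin column, then load the flow-through. Carry along no-DNA and no-polymerase tubes with the full amount of dye, and repurify if their lanes still glow. Take your within-mouse ratios after subtracting the no-polymerase signal and normalizing to the recovered DNA in each lane.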